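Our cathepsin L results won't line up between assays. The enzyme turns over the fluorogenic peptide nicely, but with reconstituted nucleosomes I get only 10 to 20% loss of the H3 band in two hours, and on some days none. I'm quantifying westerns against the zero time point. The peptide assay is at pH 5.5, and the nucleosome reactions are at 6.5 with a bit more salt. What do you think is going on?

Most likely the enzyme is dying during the incubation. Cathepsin L is much less stable at pH 6.5, and nucleosomes are also harder substrates because DNA shields the H3 tail. Losses of 10 to 20% are within western noise, so your good and bad days may be identical.

You may also be undercounting cleavage. Cathepsin L clips only 2 to 3 kDa from H3's N-terminus, so a poorly resolved product gets counted as intact. Quantify the clipped product instead of parent loss, using a C-terminal H3 antibody, a 15% gel and an E-64 control. If the bands merge, follow loss of an extreme N-terminal epitope.

Incubate enzyme in nucleosome buffer and test aliquots on the peptide at 0, 30 and 120 minutes. If activity fades, use pH 5.5 to 6 or add enzyme repeatedly, with fresh 2 mM DTT and 1 mM EDTA. If it holds, run free H3 alongside. Cleavage of free H3 alone points to shielding, so increase the enzyme.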